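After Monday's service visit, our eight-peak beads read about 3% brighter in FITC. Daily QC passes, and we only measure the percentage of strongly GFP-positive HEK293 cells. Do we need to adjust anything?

No, you can carry on with your current settings. A 3% shift is small and unsurprising after a service, when the optics may have been cleaned or realigned. Strongly GFP-positive cells sit so far above the negatives that it will not meaningfully change your percentage.

Note the service date and new bead values in the QC log, and check the gate against untransfected cells on your next run as usual.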